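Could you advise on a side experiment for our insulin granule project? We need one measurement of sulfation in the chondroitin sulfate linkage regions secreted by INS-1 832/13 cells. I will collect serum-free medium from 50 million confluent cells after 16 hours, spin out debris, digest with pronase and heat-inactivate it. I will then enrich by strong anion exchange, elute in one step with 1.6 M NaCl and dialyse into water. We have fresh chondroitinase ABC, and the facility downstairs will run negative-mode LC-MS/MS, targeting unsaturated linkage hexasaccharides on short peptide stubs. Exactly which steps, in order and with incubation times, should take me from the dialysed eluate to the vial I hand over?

The facility will count negative ions from whatever is in our vial, and so far we have selected only for large, highly charged molecules. That pools chondroitin sulfate with heparan sulfate, perhaps hyaluronan, and nucleic acids. Even modest death among 50 million serum-starved cells could release enough DNA and RNA to outweigh our chains. Both survive pronase, elute in 1.6 M salt and largely stay in the dialysis bag.

Would that matter in a targeted run? Mass selection protects identification, but oligonucleotides can still burden the column and suppress ionization. A final filter would stop long nucleic acids while passing shorter pieces with our product. We should therefore digest them and wash out the fragments while the chondroitin chains are still long enough to be retained. After chondroitinase, we lose that size advantage.

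The other passengers worry us less. Heparan sulfate stays polymeric, and the disaccharides released from chondroitin and hyaluronan should separate from our targets during chromatography. Pronase has already been heated, and chondroitinase ABC leaves the desired unsaturated hexasaccharide with its sulfates. A volatile buffer also lets us skip C18 desalting, where such hydrophilic stubs could be lost.

We should dry the eluate, redissolve in 200 µL of 20 mM Tris, 2 mM MgCl2, pH 8, and incubate with 250 U Benzonase (three hours, 37 °C), since nucleic acid interference is a credible, unproven risk. Wash four times on a 3 kDa filter with 50 mM ammonium acetate, pH 8. Digest the retentate with 50 mU chondroitinase ABC (four hours, 37 °C). Spin through a rinsed 10 kDa filter, lyophilize the flow-through and submit it frozen.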